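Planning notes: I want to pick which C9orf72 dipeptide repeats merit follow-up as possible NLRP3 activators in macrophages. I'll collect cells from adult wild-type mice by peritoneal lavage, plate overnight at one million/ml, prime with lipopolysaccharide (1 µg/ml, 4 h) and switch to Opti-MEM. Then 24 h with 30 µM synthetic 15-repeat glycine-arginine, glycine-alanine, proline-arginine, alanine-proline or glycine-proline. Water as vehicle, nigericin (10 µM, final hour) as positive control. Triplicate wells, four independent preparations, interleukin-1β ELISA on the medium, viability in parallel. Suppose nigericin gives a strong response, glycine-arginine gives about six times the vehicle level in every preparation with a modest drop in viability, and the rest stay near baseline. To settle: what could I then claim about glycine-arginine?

One consideration is whether the response could be peculiar to peritoneal cells. Resident peritoneal macrophages differ from marrow-derived macrophages and microglia, and lavage also collects lymphocytes and some mast cells. To overturn the choice of candidate, however, glycine-arginine would have to act through something absent from other macrophages. Adherent macrophages are the likely source of the interleukin-1β, their NLRP3 machinery is conventional, and membrane or lysosomal stress from a cationic peptide should not be confined to one population. Another preparation could change the size of the response, but its disappearance is unlikely.

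The drop in viability raises a second possibility, because damaged cells can release pro-interleukin-1β that an ELISA may detect. Leakage would have to account for most of the sixfold rise. Modest death does not exclude that, but many such assays detect the precursor less efficiently, and some death is expected from inflammasome activation itself. This limits the mechanistic claim without undermining the screen. Endotoxin in the peptide is a weak alternative, since the cells have already received a saturating priming dose.

The supported claim is that 30 µM synthetic 15-repeat glycine-arginine reproducibly increases interleukin-1β release about sixfold from primed mouse peritoneal macrophages, with modest toxicity, while the other four repeats do not under these conditions. The inactive proline-arginine also argues against arginine content alone being sufficient. Glycine-arginine therefore merits follow-up as a possible NLRP3 activator. Nigericin shows only that the pathway works in these cells, so establishing dependence requires MCC950 or Nlrp3-deficient cells, with a blot for mature 17 kDa interleukin-1β.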